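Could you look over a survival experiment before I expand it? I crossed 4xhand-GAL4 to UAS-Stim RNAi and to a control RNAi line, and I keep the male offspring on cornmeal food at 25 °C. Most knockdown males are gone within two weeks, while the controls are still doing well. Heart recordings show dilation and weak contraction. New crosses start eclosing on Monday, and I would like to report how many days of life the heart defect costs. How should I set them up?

Take both wings off every fly, controls included, on the day it ecloses. Stim knockdown with 4xhand-GAL4 also blisters and tears wings, probably because hand is expressed in the wing hearts, the accessory pumps that move hemolymph through them. Damaged wings may trap flies in food or on vial walls. Your RNAi control has normal wings and cannot cancel that hazard, so intact flies could overstate the cardiac deficit about 2.5-fold.

1. Collect daily and count age from each fly's own eclosion, since knockdown flies may emerge about a day late.
2. Separate the sexes and record wing damage by genotype. Keep the damaged flies, because choosing only normal ones could favor weak knockdown.
3. That same day, cut both wings near the hinge with fine spring scissors under brief CO₂. Spare the thorax, legs and halteres, and match anesthesia and handling across genotypes.
4. After recovery, house up to ten per vial at 25 °C. Score deaths and transfer to fresh food every three days, noting stuck flies.
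5. Run at least three independent cohorts of about 30 flies per genotype, adding more if they vary widely.
6. For each cohort, subtract the wingless knockdown Kaplan–Meier median from the wingless control median. Report this deficit.
7. Keep separate winged groups alongside. Their deficit minus the wingless deficit estimates the wing contribution.
8. Repeat the knockdown with tinC-GAL4, which spares the wings and should give something near your wingless deficit. Compare contractility too. If the driver with the milder heart defect kills sooner, suspect a noncardiac cause.

Do not simply divide your existing result by 2.5. That figure rests on limited evidence in males, and wing heart failure and trapping have not been directly demonstrated. Your parallel groups will show the size in your hands. Clipping also leaves open effects in other tissues that express the driver.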